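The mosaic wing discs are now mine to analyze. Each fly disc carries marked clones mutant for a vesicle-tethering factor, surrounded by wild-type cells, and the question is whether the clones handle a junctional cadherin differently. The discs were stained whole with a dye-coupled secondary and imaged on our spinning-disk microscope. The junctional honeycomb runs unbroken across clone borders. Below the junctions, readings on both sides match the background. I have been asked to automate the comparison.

Having both genotypes in one disc controls for staining variation, but it does nothing for sensitivity. The wild-type neighbors have no measurable cytoplasmic signal, so no script could find a loss in the clones. Meanwhile, even reduced delivery might keep the junctions labeled.

Before coding, I will stain new discs for the faint pool. My sequence after the primary is a postfix and reblock, biotinylated secondary (1:250, overnight, 4°C), preformed avidin-biotin-peroxidase complex (each component 1:100, azide-free, 25 minutes) and fluorescent tyramide (1:50, 20 minutes), with washes throughout and a cold buffer stop.

I will titrate antibody and development on wild-type discs until cytoplasm is clearly detectable while the reaction is still rising, then lock the conditions. Cadherin-depleted cells should lose that signal, and discs without primary will show background from the detection reagents, endogenous biotin and peroxidase.

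The script can then rank cytoplasm inside and outside clones, without converting nonlinear brightness into protein ratios. Junctions will be measured in conventionally stained discs. Evidence from other tissues is slim, so I will inspect both preparations together.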